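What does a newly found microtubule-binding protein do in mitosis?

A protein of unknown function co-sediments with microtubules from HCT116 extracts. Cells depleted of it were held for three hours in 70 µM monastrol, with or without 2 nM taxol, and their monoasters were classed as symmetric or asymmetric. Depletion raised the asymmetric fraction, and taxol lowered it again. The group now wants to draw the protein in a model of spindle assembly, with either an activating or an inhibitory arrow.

Let P mean that the protein promotes assembly, R that it restrains assembly, and A that its depletion causes taxol-rescued asymmetry.

Under R, depletion can accelerate plus ends, a change associated with A. To argue backwards from A to R, we would need A to be absent or rare under P. Yet A can occur under P, at an unknown frequency. Further siRNAs merely tie A more firmly to the target. Hence A places the protein in spindle microtubule dynamics without choosing the arrow. That choice requires observations on which P and R differ.

First, polymer in a rewarmed cell equals what survived the cold plus the net amount assembled since. Ice both cultures for an hour, add warm medium, fix at intervals and obtain prometaphase spindle volume, V(t), from z-stacks. Measure V(0) too, since remnants can hasten recovery without faster polymerisation. Slower recovery after depletion favours P.

Second, a promoter can make polymer where tubulin alone cannot. Combine 1 µM protein, 1 mM GTP and 2.5–5 µM tubulin at 37 °C, staying below the assembly threshold of buffer and BSA controls. Read absorbance at 340 nm. Because that signal includes bundles and aggregates, verify filaments microscopically. R can show itself only where there is assembly to suppress, so repeat above the threshold.

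Third, a stabiliser preserves polymer in the cold. Assemble 12 µM tubulin for one hour, omitting taxol, across protein concentrations up to about 5 µM. Cool for 30 minutes, centrifuge cold and compute F = pellet/(pellet + supernatant). An F above the buffer value shows stabilisation.

Draw the arrow on which cells and purified components converge. Their bulk signals combine nucleation, elongation and stability, so plus-end velocity still needs EB3 comet tracking in mitosis. Even under P, depletion might indirectly accelerate individual ends.

The premise that P permits A has thin support, and results vary between groups. Test it in your own system by setting these outcomes beside the aster scores.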